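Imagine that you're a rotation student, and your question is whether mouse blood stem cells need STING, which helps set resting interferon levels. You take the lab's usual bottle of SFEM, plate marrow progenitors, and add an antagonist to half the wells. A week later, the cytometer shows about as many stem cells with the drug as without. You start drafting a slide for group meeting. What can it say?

It can say, "No effect detected in SFEM." Think about who else lives in that well. In albumin-containing medium, many cells differentiate and release inflammatory cytokines. Those neighbors may supply the very stimulation you tried to remove, and tripling the antagonist needn't stop them.

So before you write "dispensable," change the bottle. Albumin-free medium made with polyvinyl alcohol, or PVA, keeps those cytokines low. From every mouse, set up four conditions: drug and vehicle in PVA, and drug and vehicle in SFEM. Choose your dose in PVA, and sample the supernatants to confirm that it is quieter.

Now count actual stem cells, because a shrinking population can still gain in percentage. Work out the drug-to-vehicle ratio in each medium and run a paired test on the logs. Is it lower in PVA? Then SFEM was hiding sensitivity.

We don't know that STING will behave this way, and the cytokine explanation is unsettled. Albumin might also soak up your antagonist, so measure the free drug. And only transplantation tells you whether those cells work.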